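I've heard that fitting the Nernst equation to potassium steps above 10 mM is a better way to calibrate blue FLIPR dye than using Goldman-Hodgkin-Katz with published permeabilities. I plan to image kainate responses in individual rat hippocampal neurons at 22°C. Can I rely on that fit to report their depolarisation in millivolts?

It is a reasonable bet. In some HEK cultures, published permeabilities shrink responses by a third to a half, while Nernst matches voltage clamp within roughly 10%. Hippocampal cultures give the expected slopes, which is encouraging but falls short of electrical confirmation.

Potassium must dominate, so fit log fluorescence against log K⁺, with an intercept, for every preparation. The slope, |z|, should approach 0.7. Reaching 1 makes underestimation a concern, and falling well under 0.6 leaves room for twofold or larger overestimation. Use ΔV = (25.4 mV/|z|) × ln(response/baseline) for straight fits around 0.6–0.7, and record electrically from the rest.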